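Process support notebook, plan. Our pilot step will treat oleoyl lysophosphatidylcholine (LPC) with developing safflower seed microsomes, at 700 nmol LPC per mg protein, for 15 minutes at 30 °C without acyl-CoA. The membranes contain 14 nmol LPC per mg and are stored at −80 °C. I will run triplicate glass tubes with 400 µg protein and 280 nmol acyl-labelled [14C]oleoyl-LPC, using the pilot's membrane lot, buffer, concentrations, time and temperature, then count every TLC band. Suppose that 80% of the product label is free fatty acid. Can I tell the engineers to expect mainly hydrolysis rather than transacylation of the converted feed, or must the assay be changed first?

My first concern is whether the label represents the feed. Each tube holds 0.4 mg protein, so the membranes bring 5.6 nmol LPC against 280 nmol added. That is about 2% dilution, far too little to change which route dominates. The loading also works out to 700 nmol per mg, exactly the pilot's.

That much LPC is a detergent, and it could disrupt the membranes and favour hydrolysis over acyl transfer. I would worry if I were describing metabolism in a seed, but I am predicting a process with the same loading and concentrations. Any disruption belongs in the answer. Likewise, activity lost in the freezer or substrate depleted over fifteen minutes is shared with the pilot, since the lot and timing match.

Then I need to check the bookkeeping. Hydrolysis yields one labelled fatty acid per LPC consumed. Transacylation between two LPC molecules yields one phosphatidylcholine carrying both labelled chains, plus unlabelled glycerophosphocholine. Counts therefore track feed molecules consumed by either route, and I would only halve the phosphatidylcholine figure to obtain moles of product. Transfer to an endogenous acceptor would appear in another band, and I am counting them all.

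Could fatty acid arise from phosphatidylcholine that was first made and then cleaved? Some could, although new phosphatidylcholine would mix with the unlabelled membrane pool, and very fast turnover would be needed to explain most of the label. Even then, the net outcome at fifteen minutes would be hydrolysis. Spontaneous breakdown during such a short, mild incubation is an unlikely explanation for so dominant a band.

I can tell the engineers to expect mainly hydrolysis, with about 80% of the converted feed's acyl chains ending up as free fatty acid under the pilot conditions. I am confident in that reading, and the assay needs no change.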